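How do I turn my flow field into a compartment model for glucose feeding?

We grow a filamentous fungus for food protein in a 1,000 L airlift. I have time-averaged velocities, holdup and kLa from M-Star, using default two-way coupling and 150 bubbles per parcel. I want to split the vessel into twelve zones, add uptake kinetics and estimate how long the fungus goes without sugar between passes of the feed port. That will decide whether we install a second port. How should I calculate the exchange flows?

Best answer: Check the velocities before exporting them, because they may be less than half what individual bubbles would give. M-Star's default third-law coupling exponent has been 0.5, making a parcel push with the square root of its bubble count. Your 150 act like about twelve. Even 50 per parcel roughly halves circulation, while extra gas retention keeps kLa plausible. Your trips between feeds could come out at least twice too long, arguing for a port you don't need.

Set the exponent to 1 and rerun, preferably with parcels nearer 50. Compare mean velocity, holdup and kLa separately with single-bubble tracking, in a reduced geometry if needed. Also check real holdup and a tracer circulation time, since single-bubble tracking can miss swarm effects.

Then integrate liquid fraction times normal velocity over each zone boundary, keeping the two directions separate. Add turbulent exchange, confirm that each zone's inflow equals its outflow, and apply your kinetics.

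Full coupling should work at your pilot scale. It can be unstable in industrial vessels, so inspect the free surface and local gas fractions before reusing it there.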